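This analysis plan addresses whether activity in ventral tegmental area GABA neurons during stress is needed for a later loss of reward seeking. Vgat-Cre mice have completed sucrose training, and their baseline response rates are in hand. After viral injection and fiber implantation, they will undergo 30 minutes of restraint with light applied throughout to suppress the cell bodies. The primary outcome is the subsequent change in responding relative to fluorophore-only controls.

We will use eNpHR3.0 at about 10 mW because its inhibition can last throughout restraint. Despite large photocurrents, eArch3.0 can lose effect within a minute here, making necessary neurons appear dispensable. Because support is limited and other labs' findings are mixed, pilot recordings will check persistence, which brief pulses cannot establish. We will calculate 100 × illuminated firing / unilluminated firing, both under restraint, in bins of seconds initially and minutes thereafter. We will interpret reward seeking only after confirming comparable early and late suppression and checking for rebound after light offset.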